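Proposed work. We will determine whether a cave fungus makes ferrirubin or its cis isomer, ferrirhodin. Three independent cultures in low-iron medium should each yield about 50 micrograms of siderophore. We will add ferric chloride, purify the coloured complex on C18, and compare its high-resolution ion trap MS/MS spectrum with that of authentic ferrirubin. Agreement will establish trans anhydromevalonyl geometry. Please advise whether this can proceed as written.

Review. The small yield will attract comment, but 50 micrograms is plenty for electrospray.

My concern is that agreement with one reference is being used to exclude its isomer. Such a test is informative only if the rival would fail it, and whether isomers yield different fragments can depend on the state in which they are ionised. Here the added ferric chloride ensures that the comparison is between iron complexes, whose cis and trans spectra are similar. A ferrirhodin producer would be likely to pass as a ferrirubin producer in all three cultures.

Keep the iron for purification, then remove it for analysis, because the protonated free ligands can be distinguished without degradation. Treat a trial portion with excess 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform, and desalt the aqueous phase. Handle the standard identically. Verify the 52.91 Da decrease and fragment m/z 958.47 at about 35% normalized collision energy, varying this to confirm that the pattern persists.

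The acceptance criterion should also change. Assign trans for a strong loss of internal hydroxyornithine (130.074 Da, giving 828.399), with all three acyl groups retained. Assign cis for a sparse spectrum dominated by successive acyl losses of 112.052 Da. Since the mechanism is unknown and few compounds support the rule, report the geometry as assigned by MS/MS, and obtain ferrirhodin as well if the result is intermediate.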